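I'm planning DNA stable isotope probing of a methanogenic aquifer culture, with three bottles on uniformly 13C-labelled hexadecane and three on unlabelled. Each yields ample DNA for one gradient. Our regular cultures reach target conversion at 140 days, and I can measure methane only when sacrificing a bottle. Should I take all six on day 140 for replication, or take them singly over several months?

Having too little DNA without pooling is the obvious concern, but your bottles each supply enough.

I'm more concerned that your date comes from cultures on a different feed. Whenever a familiar case sets the cutoff, a slower one can appear inactive merely because it hasn't got going. Horse neutrophils, for instance, look weak if their oxidative burst is recorded for only as long as a pig's requires. Should your labelled bottles lag, you would get three replicates with little heavy DNA and might miss the degraders altogether.

Take them singly. Fully labelled hexadecane can hold methanogenic cultures back by many weeks, even though kinetic isotope effects are only a few percent. The evidence is limited and the delay unexplained, so don't rely on one fixed correction.

I would harvest controls around days 126, 140 and 161, and spread the labelled bottles later and wider, around days 147, 196 and 238. Measure methane before each extraction, subtract the substrate-free background, and pair bottles by conversion. Be cautious with any that have plateaued, because cross-feeding spreads label, and check that your candidates are enriched in heavy fractions relative to their matched control.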